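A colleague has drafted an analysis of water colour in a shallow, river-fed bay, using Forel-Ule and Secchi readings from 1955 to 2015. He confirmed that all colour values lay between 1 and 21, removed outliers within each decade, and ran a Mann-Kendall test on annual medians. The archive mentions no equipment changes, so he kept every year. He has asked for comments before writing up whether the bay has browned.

Restore the outliers and check each year's turbid samples (Secchi depth roughly 2 m or less) for classes of 12 or more. Early crews may have carried only the Forel set (1-11), so adding the Ule set (12-21) would imitate browning while passing your range check.

Multiply each year's turbid count by the share of comparable samples reaching 12 in full-scale years. Where many are expected but almost none occur, capping is probable, though unproven. Exclude those periods whole, despite the archive's silence. Retest from when high classes appear consistently, and report both trends.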